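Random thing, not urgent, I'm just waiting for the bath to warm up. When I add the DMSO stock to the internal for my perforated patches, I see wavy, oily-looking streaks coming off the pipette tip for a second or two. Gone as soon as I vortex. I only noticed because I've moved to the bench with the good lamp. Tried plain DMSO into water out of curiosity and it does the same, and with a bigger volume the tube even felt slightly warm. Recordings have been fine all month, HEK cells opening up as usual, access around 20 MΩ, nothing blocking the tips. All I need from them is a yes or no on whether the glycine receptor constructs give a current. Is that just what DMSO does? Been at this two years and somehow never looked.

Yes, that's just what DMSO does. It has a higher refractive index than water, so the streams bend light until they mix, like the shimmer above a hot road. The streaks are called schlieren, and your new lamp simply shows them better. The warmth is normal too, because mixing DMSO with water releases heat.

With the streaks clearing on vortexing, clean tips and access around 20 MΩ, there's nothing to change. Carry on once the bath is warm.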